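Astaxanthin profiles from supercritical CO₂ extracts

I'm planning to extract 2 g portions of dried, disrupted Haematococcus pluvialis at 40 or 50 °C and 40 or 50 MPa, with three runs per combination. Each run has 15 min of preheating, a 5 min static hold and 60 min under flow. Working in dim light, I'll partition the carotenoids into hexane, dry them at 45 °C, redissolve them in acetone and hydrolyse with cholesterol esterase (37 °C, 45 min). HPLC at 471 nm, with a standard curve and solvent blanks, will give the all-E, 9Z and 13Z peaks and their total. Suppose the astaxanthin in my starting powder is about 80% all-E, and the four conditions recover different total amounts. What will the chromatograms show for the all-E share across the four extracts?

My detector sees absorbance at 471 nm from free astaxanthin isomers after hydrolysis. A Z peak looks the same whether it came from the alga, the extractor or the workup. If extraction caused no isomerisation at all, I would still see 9Z and 13Z peaks, because about a fifth of the starting material is already Z.

Could the harsher runs add enough to separate the conditions? Lowering all-E from 80% to 70% would mean a net conversion of one molecule in eight. I have only about 80 minutes at 40 or 50 °C, in dark, oxygen-poor CO₂, with the pigment mostly esterified in lipid. Substantial thermal isomerisation generally needs more heat, more time or a catalyst, and an extra 10 MPa does little to that chemistry. I would roughly estimate a shift of a few percentage points at most. Drying at 45 °C and hydrolysis at 37 °C could add a little, but similarly in every extract.

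Could different recoveries select different isomers? Z forms are generally more soluble than crystalline all-E, so a poor extraction might favour them. Here, though, I am mainly extracting fatty acid esters dispersed in oil, whose solubility depends heavily on their acyl chains and the accompanying lipid. I expect yield to change much more than composition.

Finally, Z isomers absorb somewhat less at 471 nm, so using an all-E curve slightly inflates the all-E share. That is a small offset common to all four conditions, and it would not hide a substantial shift.

I expect four chromatograms of much the same shape, each with a dominant all-E peak and smaller 9Z and 13Z peaks. Peak sizes will follow the amount recovered, while the all-E share stays near 80%, probably within a few points across the extracts and with no substantial trend with temperature or pressure.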